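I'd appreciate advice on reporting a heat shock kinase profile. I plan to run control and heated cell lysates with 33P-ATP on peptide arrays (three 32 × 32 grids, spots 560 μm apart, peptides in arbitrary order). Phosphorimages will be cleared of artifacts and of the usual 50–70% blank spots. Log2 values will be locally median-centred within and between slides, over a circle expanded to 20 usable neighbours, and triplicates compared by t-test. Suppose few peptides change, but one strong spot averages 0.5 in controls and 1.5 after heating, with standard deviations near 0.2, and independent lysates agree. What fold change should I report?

The screen responds to 33P retained at each spot, so I first ask whether something other than peptide phosphorylation could put it there. Stray ATP or specks would not recur at one peptide across triplicates and independent lysates. A labelled lysate protein binding that sequence could, but it would have to survive washing and supply much of a strong signal, which seems less likely.

Could the spot spill into its neighbours and raise its own reference? With 50–70% blanks, 20 usable neighbours span a radius of roughly 2–2.5 mm. The weak beta emission reaches mainly adjacent positions, so the median should barely move, and arbitrary ordering prevents related substrates from clustering.

Heating might also change overall labelling through ATP pools or general kinase inactivation, which centring would hide. If this peptide had no distinctive response, though, it would follow its neighbours and stay near 0.5. To create the rise without any absolute increase, nearly everything else would have to halve while it was spared, which I could check in the raw medians.

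I would report about a twofold increase in phosphorylation relative to the typical peptide on the array, since 1.5 − 0.5 is one log2 unit.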